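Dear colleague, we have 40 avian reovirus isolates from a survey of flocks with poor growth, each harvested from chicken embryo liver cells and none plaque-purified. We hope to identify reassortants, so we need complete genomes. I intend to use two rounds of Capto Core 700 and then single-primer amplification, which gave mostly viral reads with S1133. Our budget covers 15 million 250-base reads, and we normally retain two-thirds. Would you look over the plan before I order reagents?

Please put chicken rRNA depletion reagents on that order. S1133 is adapted to culture and can make this preparation look far cleaner than it will be for your flocks. Bulky host RNA probably bypasses the resin, and the primer does not exclude it, so expect around 2% viral reads.

The requirement for 200× coverage is 200 × 23,500 divided by the product of read length, pass fraction and viral fraction. At 2%, you would need 1.4 million reads per isolate, and you have 375,000.

Once you have extracted the resin-treated material, bind DNA probes to the chicken 18S, 28S and mitochondrial RNAs. Cut the hybrids with RNase H, clear the probes with DNase I, and bead-purify before cDNA synthesis. This usually takes the viral share past half. Plan on 10% for uncharacterized isolates, which means 280,000 reads each and lets all 40 fit.

The evidence is limited and variable, so map a few pilot isolates first. Before calling reassortants, verify all ten segments. Divergent, well-covered copies of the same segment suggest mixed strains.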